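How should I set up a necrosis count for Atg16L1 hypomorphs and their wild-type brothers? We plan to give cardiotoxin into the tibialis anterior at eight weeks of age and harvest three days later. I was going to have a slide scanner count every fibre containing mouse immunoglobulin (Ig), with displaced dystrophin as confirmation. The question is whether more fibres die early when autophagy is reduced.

Split the Ig-positive fibres into two classes and add a day-6 cohort, or you risk scoring much of the surviving mutant muscle as dead.

In these hypomorphs, most fibres beyond the lesion contain Ig on day 3 despite looking healthy. Your wild-types won't have that zone. By day 6 the region has no Ig inside its fibres, and dystrophin and nNOS have returned to the sarcolemma, though below wild-type levels. The pattern hasn't been put into numbers, and recovery is an inference because each time point uses different mice.

Dystrophin won't provide your confirmation. On day 3, both leaky and necrotic fibres stain internally for it, and for nNOS. Run a slide with secondary antibody alone, because the mouse's own Ig could account for some of that signal.

Start by viewing the full Ig and nuclear scans for both genotypes. Mark a positive fibre as leaky if it has normal size and shape, nuclei at the edge and no infiltrate around it. Count damaged fibres in the infiltrated lesion as necrotic. Expect their density to be about fivefold higher in mutants, so there is real damage to measure.

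To get percentages, I'd first try scoring whole sections blind, setting each genotype's threshold on its own uninjured controls. Report the two classes separately. I can't tell you how accurate this is, as that hasn't been determined.

At day 6, find the equivalent region. Full-sized, Ig-negative fibres with peripheral nuclei and a dystrophin rim argue for survival. Small fibres with central nuclei suggest replacement only if they outnumber those in uninjured hypomorphs, which can have them anyway. Confirm regeneration by staining for embryonic myosin.

If your day-3 scans show no healthy-looking positive fibres outside the lesion, keep your original count. Otherwise, leave them out of the necrotic total when the day-6 region is intact, and add them when it has been replaced.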